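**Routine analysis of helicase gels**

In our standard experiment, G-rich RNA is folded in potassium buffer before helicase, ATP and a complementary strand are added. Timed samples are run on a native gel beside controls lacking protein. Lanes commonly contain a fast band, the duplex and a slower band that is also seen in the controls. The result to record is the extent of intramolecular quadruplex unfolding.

A slow band that appears without protein may be intermolecular quadruplex, which can account for all the duplex formed.

1. Assign bands using folded RNA, a duplex marker and lithium-annealed RNA, because position alone is inconclusive. Lithium should reduce the slow band.
2. Plot each species as a share of its entire lane, to expose which one is consumed.
3. Record unfolding as 1 − m(t)/m(0), with m the intramolecular share, since product cannot identify its source.
4. Compare replicates against controls, because capture also occurs unaided. Record a flat m as no detectable intramolecular unfolding.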